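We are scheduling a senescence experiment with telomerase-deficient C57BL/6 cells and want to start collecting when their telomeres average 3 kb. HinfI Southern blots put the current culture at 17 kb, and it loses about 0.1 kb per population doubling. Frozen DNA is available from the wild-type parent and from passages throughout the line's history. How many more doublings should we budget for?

The usual calculation, (17 − 3)/0.1 = 140 doublings, wrongly treats the entire fragment as telomere. Mouse subtelomeres have few HinfI sites, so roughly 10 kb of each fragment lies outside the repeats.

Write the mean fragment length as M = S + R, with S the fixed subtelomeric stretch and R the repeat tract. Division erodes R alone, so the measured loss rate is valid, but the starting length is too high by S.

The probe supplies a second measure of R. When lanes hold equal numbers of chromosome ends, their total signal I scales with repeat content, giving R = kI. Substitution yields M = S + kI, a line whose intercept is the length to remove.

1. Digest the parental DNA and widely spaced passages with HinfI. Quantify the digests by fluorometry and load equal amounts on one pulsed-field gel.

2. Run the shorter samples on a constant-field 0.7% gel too, since pulsed-field analysis can miss fragments under about 5 kb.

3. Denature, hybridize with a telomeric probe, and record background-subtracted intensity ODᵢ at each length Lᵢ. Compute I = ΣODᵢ and M = ΣODᵢ/Σ(ODᵢ/Lᵢ).

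4. Fit each gel separately. Look for straight lines and compatible intercepts, because uneven loading or interstitial repeats can skew them.

5. Calculate the remaining doublings as (M − S − 3)/0.1, carrying through the uncertainty in S and in the rate.

Provisionally taking S as 10 kb gives about 40 doublings, so the uncorrected schedule would miss the collection window entirely. This figure is approximate, and each kilobase of error in S shifts it by ten doublings. As M nears S, that error rivals the remaining tract, so confirm the collection point by nanopore sequencing.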